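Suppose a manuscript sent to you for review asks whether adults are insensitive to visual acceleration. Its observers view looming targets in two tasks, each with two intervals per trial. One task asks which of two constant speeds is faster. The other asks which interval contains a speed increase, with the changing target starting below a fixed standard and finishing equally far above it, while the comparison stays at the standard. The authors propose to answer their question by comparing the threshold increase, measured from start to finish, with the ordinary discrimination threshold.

**1. What would this comparison show for someone equally sensitive in both tasks?**

It would show an apparent deficit. Call the standard V, the changing speeds V − d and V + d, and the ordinary increment Δ. With independent Gaussian noise σ on every speed estimate, ordinary discrimination gives d′ = Δ/(√2σ). Comparing the intervals' first or last speeds gives d′ = d/(√2σ), so the threshold increase, 2d, equals 2Δ. Comparing the changes within intervals gives d′ = 2d/(2σ), and even this better strategy needs an increase of 1.41Δ. For adults viewing upward looming steps, the start-to-finish score shows a clear deficit, and the evidence for it disappears when d is scored.

**2. Which analysis should you request?**

Ask the authors to express each change trial as final speed minus V, and each ordinary trial as test speed minus V. They should fit accuracy against these values and read both thresholds at one level, such as 75%. Next they should estimate d/Δ within observers, with a confidence interval. The full increase should appear as a labelled second analysis. If they want Weber fractions, one choice is to divide both thresholds by V. Dividing the full increase by the starting speed would turn a d/V of 0.20 into 0.50.

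**3. What should you conclude if the revised thresholds match?**

My bet would be that observers are just comparing how fast the targets start or finish. Still, someone using the step clumsily could produce the same match, so it does not establish equal sensitivity. If the argument depends on the cue, I would first try comparing the fixed standard with base speeds that vary widely between intervals. Start and end speeds then become unreliable, and performance that holds up points to use of the step. Recommend revision, and accept that acceleration is harder to detect only if d/Δ is reliably above 1.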